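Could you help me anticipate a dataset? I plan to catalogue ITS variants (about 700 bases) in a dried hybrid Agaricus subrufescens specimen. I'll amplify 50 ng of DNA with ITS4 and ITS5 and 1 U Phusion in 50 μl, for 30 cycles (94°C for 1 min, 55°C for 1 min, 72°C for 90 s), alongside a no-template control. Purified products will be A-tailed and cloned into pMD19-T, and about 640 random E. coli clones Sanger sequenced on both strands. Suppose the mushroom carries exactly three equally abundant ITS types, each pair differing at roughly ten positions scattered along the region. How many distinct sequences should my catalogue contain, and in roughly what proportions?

Ribosomal DNA is multicopy, so 50 ng will probably reach plateau well before cycle 30. Incomplete strands can then prime on another ITS type, forming chimeras, and cloned heteroduplexes can be repaired into further mosaics. With ten scattered differences, many crossovers give new sequences. Phusion errors add a few singletons. Neither two-strand sequencing nor your blank will expose these artefacts, so before calling any recombinant natural, use less template, fewer cycles and independent PCRs, alongside a mixture of three cloned types.

Expect dozens of distinct sequences: three dominant types at perhaps 20–30% each, plus rare artefacts, mostly mosaics seen once or a few times, totalling very roughly 10–40% of clones.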